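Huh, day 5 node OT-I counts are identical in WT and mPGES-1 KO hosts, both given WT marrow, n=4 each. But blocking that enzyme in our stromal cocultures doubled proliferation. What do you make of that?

My best guess is that stromal PGE2 matters more in the dish than in the node. It accumulates in a well but is cleared quickly in vivo, and your wild-type marrow supplies myeloid cells that can still make it. That said, four mice per group can miss a twofold effect, so look at the confidence interval before calling it negative.

I'd consider these explanations, in order:

1. The culture exaggerates the effect, or donor cells compensate. Measure PGE2 in supernatants and in nodes from both sets of chimeras, snap-freezing the nodes and homogenizing with indomethacin to stop new synthesis. Equal node levels would suggest that the host isn't the main source.

2. The OT-I response is saturated. High-affinity cells with abundant antigen can override modest suppression, and day 5 counts combine division, death and exit. Transfer about 500,000 CellTrace Violet-labeled cells, try your usual antigen dose and a tenth of it, and read division at 60 to 72 hours. Use six to eight mice per group and include spleen.

3. The inhibitor acts on something else, either another target or other cells in the well. Blocking mPGES-1 can also divert its substrate into other prostanoids. Compare wild-type and knockout stroma with and without drug. Knockout stroma should reproduce the doubling, the drug should add nothing further, and adding back roughly 10 to 100 nM PGE2 should restore suppression.

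I'd do that coculture first, because it needs no new chimeras and tells you whether more mice are justified. Include stimulated T cells with drug but no stroma.

Check total node counts in your existing data too. It's a longer shot, but PGE2 acts on vessels, so irradiated knockout hosts might trap fewer lymphocytes, hiding extra division. If their nodes are smaller, compare each group with its own unimmunized chimeras. Failed swelling would leave the stromal question open.

If the coculture holds up, try the low-dose experiment in intact knockouts. A difference there would justify reciprocal chimeras or a Ccl19-Cre conditional deletion to find the source. If they also match wild types, I'd conclude that the enzyme isn't a major brake on early expansion with this immunization.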